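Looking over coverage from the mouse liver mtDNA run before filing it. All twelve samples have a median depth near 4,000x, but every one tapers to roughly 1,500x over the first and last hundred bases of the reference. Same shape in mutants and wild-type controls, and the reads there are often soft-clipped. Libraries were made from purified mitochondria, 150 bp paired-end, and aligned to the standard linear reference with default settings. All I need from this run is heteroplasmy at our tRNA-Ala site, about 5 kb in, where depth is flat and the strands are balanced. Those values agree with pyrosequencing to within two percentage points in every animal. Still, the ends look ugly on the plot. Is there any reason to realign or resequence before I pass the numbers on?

No, you can pass the numbers on. The taper is the expected result of aligning a circular genome to a linear reference. Reads that span the junction get soft-clipped or split, and pairs that straddle it may be flagged as improper and filtered, so apparent depth falls at both ends. The width of the dip fits your read length, and the identical shape in mutants and controls fits an alignment effect.

Your tRNA-Ala site is about 5 kb away, far beyond the reach of any read or fragment crossing that junction. At 4,000x, the sampling error on a heteroplasmy estimate is at most about 0.8 percentage points (one standard error), so agreement with pyrosequencing to within two points in every animal is as good as you should expect. Realigning would leave those values essentially unchanged, and resequencing would reproduce the same dip.

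When you file it, record the reference version and aligner settings, and report depth at the site alongside each value. A sentence for the plot legend would be: "Reduced terminal coverage reflects alignment of the circular genome to a linear reference and does not affect the tRNA-Ala site."

Keep the FASTQs in case someone later wants variants near the junction, which includes one end of the control region. They could then align to a second reference rotated by about 8 kb and convert the coordinates back.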